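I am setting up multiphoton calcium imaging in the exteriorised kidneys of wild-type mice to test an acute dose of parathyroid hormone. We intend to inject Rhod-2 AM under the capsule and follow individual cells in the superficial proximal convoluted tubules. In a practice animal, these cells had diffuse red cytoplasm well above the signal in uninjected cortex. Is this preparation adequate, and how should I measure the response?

Yes, keep your subcapsular injection. That route becomes a problem when the target is the cortical collecting duct, which it leaves nearly unstained even if dye export is inhibited. Those experiments need micropuncture to avoid mistaking empty cells for unresponsive ones. You are measuring proximal tubules, which do load from beneath the capsule, as your practice animal bears out. Puncturing tubules would add effort and risk of injury for no clear gain.

Load as before, allow about 30 minutes for the ester to be cleaved, and select healthy tubules with open lumens away from the needle track. Leave out cells with punctate staining, since Rhod-2 can accumulate in mitochondria.

Image at around 1 Hz with fixed settings, covering a baseline and an equally long period after the hormone. For each cell, subtract background and divide by its background-subtracted resting fluorescence to obtain F/F₀. Average the change within each mouse and compare hormone with vehicle across animals. Run one vehicle recording first to make sure that focus and signal hold for the whole session.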